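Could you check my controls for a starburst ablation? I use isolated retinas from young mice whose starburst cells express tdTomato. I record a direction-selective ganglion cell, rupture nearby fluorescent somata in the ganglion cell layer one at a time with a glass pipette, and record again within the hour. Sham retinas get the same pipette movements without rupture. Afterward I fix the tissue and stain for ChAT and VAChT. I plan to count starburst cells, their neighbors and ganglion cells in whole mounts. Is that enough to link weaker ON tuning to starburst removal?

Yes, those counts suit this experiment. Hidden losses in another layer are a concern when an immunotoxin spreads through a living eye, where it may kill horizontal cells even though its antibody stains only starburst cells. You destroy each cell with a pipette, and your antibodies arrive after fixation. Any accidental injury should therefore lie near the pipette track, which is where you already intend to look.

Go ahead with the whole mounts. Map the operated patch, confirm that the chosen somata are gone, and count starburst cells, other displaced amacrine cells and ganglion cells separately. Compare them with sham patches at similar eccentricity, calculating loss as 1 − (ablated density / sham density).

Check that the recorded cell keeps intact dendrites and a healthy light response. Then compare the change in direction selectivity between ablated and sham preparations, treating mice as replicates. If the neighbors are preserved and sham tuning holds steady, you can attribute the weakened ON tuning to local starburst removal.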